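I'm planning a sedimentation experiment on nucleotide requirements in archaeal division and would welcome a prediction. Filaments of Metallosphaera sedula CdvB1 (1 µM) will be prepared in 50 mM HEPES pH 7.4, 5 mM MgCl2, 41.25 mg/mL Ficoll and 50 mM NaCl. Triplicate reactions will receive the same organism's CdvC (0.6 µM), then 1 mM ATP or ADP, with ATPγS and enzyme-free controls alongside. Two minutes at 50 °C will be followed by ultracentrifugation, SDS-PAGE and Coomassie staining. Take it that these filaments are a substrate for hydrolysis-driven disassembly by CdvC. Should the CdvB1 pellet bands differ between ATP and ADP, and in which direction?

Your readout depends on CdvC releasing enough subunits in two minutes to change the pellet visibly. One thing I considered is whether Ficoll could inhibit it. At about 4% w/v, though, this neutral polymer gives mild crowding and a modest rise in viscosity, and crowding tends to favour ATPase oligomerisation. You have up to one CdvC hexamer per ten CdvB1 subunits, so each needs to extract only a few. Inhibition would have to be severe to hide that, and there is no good reason to expect it.

Temperature is the other consideration, since 50 °C is below this organism's optimum of roughly 75 °C. Turnover will be slower, but with so much enzyme that is more likely to make disassembly partial than undetectable.

So yes, expect a weaker CdvB1 pellet band with ATP than with ADP, with a matching gain in the supernatant. ADP cannot power extraction, so its pellet should resemble the enzyme-free control, as should the ATPγS pellet, approximately. Load equivalent fractions of pellet and supernatant so that you can see the transfer even if some CdvB1 still sediments with ATP.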